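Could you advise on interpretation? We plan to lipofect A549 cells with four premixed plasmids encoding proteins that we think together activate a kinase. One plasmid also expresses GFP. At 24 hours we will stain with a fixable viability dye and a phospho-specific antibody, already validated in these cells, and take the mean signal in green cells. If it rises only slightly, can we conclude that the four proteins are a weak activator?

Most people would first question the antibody, but you have validated it in these cells. My concern is that you infer a cell's whole state from a label on one component. Whenever coverage is assumed in that way, the members that were missed get averaged with those that were reached, and a strong effect looks feeble. Fly geneticists meet this with a driver named for the peptide sNPF. It labels one brain region well but rarely marks the clock neurons containing that peptide, possibly because it captures only part of the gene's regulation.

Your green gate will likewise include cells short of one or more proteins. If all four are needed, those cells will pull the mean down, and you could dismiss a good activator. So no, that conclusion wouldn't follow.

For unknown reasons, only about a third of expressing A549 cells detectably express all four lipofected plasmids, even though copies enter by the thousand. Adding DNA won't rescue this. Give each plasmid its own reporter, clear of your antibody and viability channels, or combine genes on fewer plasmids if colours run out. Set every threshold with a control lacking just that plasmid. Then compare kinase staining in all-positive, partial and negative cells, and base your claim on the all-positive group.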